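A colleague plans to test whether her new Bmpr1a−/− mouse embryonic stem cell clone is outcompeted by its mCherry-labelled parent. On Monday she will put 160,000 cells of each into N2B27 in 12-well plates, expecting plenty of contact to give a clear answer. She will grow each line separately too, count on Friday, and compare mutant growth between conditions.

I would lower the starting number to 40,000 of each line. Crowding blunts elimination of these mutants, so her packed wells could make a real loser look resistant. Since not all labs see the same trend, she should also plate totals of 40,000, 80,000, 160,000 and 320,000, each with equally dense monocultures and identical feeding. The number to compare is mutant fold growth with the parent divided by fold growth alone. If it increases in the fuller wells, she should judge the clone at a sparser density that keeps monocultures healthy.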